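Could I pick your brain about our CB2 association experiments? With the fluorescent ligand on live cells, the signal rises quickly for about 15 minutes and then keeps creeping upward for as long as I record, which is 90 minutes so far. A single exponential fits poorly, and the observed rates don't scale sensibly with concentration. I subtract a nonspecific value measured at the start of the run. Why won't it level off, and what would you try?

Most likely, the fast phase is receptor binding and the creep is ligand accumulating in membranes and inside the cells. CB2 ligands tend to be very lipophilic, so nonspecific signal can grow throughout the run. Subtracting a starting value leaves that growth in your curve and distorts the fitted rates.

First, record matched nonspecific wells at every concentration and time point, preincubated for 30 minutes with 1 to 10 µM SR144528, and subtract point by point. Include receptor-negative cells if you have them. If the corrected curves plateau and the observed rate rises linearly with concentration, you're done.

If specific signal still climbs, suspect receptor trafficking, particularly internalization with an agonist probe. Image at 15 and 90 minutes for intracellular puncta, or repeat at about 15°C to suppress endocytosis, allowing for slower binding. Adding excess competitor late in the run also helps, since trapped ligand will resist displacement. An inverse agonist probe might instead bring more receptor to the surface, which blocking endocytosis won't prevent, so in that case check whether binding reaches a plateau on ice.

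To reduce background, try 0.1% fatty-acid-free BSA and keep concentrations around 0.3 to 5 times Kd. Bring the plate and solutions to reader temperature beforehand, because warming also causes drift.

If live cells remain awkward, use membranes, ideally with a TR-FRET or NanoBRET readout to exclude most nonspecific signal. Fit all concentrations globally and check the off-rate with a separate dissociation experiment. I wouldn't add a second exponential until the background is properly subtracted.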